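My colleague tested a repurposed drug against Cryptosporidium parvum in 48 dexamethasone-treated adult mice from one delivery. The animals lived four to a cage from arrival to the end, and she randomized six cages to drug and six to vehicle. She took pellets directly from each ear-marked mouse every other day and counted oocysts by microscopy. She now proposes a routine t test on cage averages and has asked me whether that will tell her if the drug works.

Start by confirming that the vehicle arm gave the drug something to reduce. Compare its shedding frequency and intensity with her planning figures, expecting roughly nine in ten mice or more to be positive.

That check often becomes a concern when mice are caged alone to make them independent. Isolation can leave close to half without detectable oocysts and cut output many times over. Her mice stayed in fours throughout, in both arms, so that cause is absent. She needs no housing correction and should proceed as proposed.

1. Check the cage records for deaths, and note the samples available for each animal. All mice came in one delivery, so no shipment term is needed.

2. Verify a subset of slides by running the matching samples through quantitative PCR or flow cytometry. Include some scored as negative.

3. Average each mouse's counts across the sampling days. Keep animals that never shed, because cagemates can differ enormously and dropping zeros would bias the comparison.

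4. Calculate log10(mean + 1) for each mouse, and average those values within each cage.

5. Run the two-sample t test on the six drug and six vehicle values. The cage was randomized, so it is the proper unit. A model of individual mice with a random cage effect would also serve.

6. Give the difference with its confidence interval. A wide interval that includes zero leaves efficacy unresolved. To size any follow-up, multiply the number of independent mice required by 1 + 3ρ, using several plausible values for the within-cage correlation ρ, and meet that total by adding cages of four.

7. Report the housing, the collection method, and any event that changed group size.

Her design and her proposed test suit the question, and I would approve the analysis.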